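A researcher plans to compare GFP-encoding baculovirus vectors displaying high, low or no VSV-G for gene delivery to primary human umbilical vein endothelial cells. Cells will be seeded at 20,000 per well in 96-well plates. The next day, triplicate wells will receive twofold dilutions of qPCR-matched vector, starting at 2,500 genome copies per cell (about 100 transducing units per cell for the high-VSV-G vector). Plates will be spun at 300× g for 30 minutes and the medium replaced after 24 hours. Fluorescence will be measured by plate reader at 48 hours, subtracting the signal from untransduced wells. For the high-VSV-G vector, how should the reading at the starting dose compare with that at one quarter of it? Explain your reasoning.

Consider what an endothelial cell experiences here. At a quarter dose it already meets about 25 transducing units, so nearly every cell should be transduced, even allowing for lower susceptibility. Quadrupling that adds gene copies but few new green cells.

It also quadruples the burden. The cell is spun with 2,500 genomes' worth of particles and left with them for a full day. Their envelopes are loaded with VSV-G, which fuses membranes as endosomes acidify, while incoming DNA triggers innate sensing. Primary endothelial cells are sensitive to both and can curb translation, round up or die. Detached cells then leave with the medium change. Your plate reader sums what remains, and subtracting untransduced wells does not correct for that loss.

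Would this outweigh the extra copies? If surviving cells were, roughly, 1.5 times brighter, losing a third would cancel the gain. That much damage is quite plausible with this dose and exposure.

I would expect the starting dose to read no higher than the quarter dose, and probably lower, although the size of the drop needs measuring. Image the wells, count viable cells, and compare vectors at dilutions that leave the monolayer intact. Otherwise toxicity could look like poor delivery.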